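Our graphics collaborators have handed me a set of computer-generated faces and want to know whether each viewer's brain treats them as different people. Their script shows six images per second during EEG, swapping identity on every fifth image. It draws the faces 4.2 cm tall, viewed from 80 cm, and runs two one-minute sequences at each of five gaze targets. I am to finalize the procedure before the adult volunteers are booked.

That works out to 3°, which worries me. Even with photographs, such small faces give responses so weak that only around a seventh of adults would pass at all five targets, and I cannot count on gaze effects vanishing. I could end up blaming the rendering for a size problem.

I will redraw them 9.4 cm tall, or 6.7°, about where detection stops improving. Just beneath the nasion is my provisional choice if we keep one target. Synthetic faces may behave differently, so I will pilot them alongside photographs at that size.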